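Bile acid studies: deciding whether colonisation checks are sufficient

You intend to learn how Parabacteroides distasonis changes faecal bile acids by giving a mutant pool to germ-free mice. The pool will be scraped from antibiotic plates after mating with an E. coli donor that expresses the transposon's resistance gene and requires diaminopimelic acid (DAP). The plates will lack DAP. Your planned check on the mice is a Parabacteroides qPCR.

Problem: That qPCR will look the same whether or not E. coli is there too. E. coli DNA does sometimes appear in stool after dosing with Bilophila wadsworthia pools made using MFDpir, so other pairings deserve a check. It may come from donor cells that withstand selection, or from a different E. coli strain introduced by cross-contamination. Your donor resists the antibiotic, leaving DAP withdrawal as the sole barrier.

Test: Culture both the gavage material and faeces from pool-only mice in air, where Parabacteroides will not grow. Use plates with and without DAP, include the donor as a positive control, and check colonies by PCR for a donor gene.

Action: If the pool contains donor, an independent counterselection that Parabacteroides tolerates might clear it, so try one and plate again before dosing. If mice already carry E. coli, describe their exposure as mixed. Detection alone does not show whether it changed any bile acid. Accept negative tests with a stated detection limit, but after a positive one, repeat the main bile acid comparison with pure Parabacteroides before naming it as responsible.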